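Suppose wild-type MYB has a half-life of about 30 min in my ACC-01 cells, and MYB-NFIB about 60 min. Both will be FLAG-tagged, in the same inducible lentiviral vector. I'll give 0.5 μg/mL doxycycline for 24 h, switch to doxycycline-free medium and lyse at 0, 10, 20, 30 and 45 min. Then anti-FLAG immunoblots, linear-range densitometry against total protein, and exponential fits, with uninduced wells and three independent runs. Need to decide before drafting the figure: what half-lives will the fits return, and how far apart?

Removing doxycycline does not stop translation. Transcription winds down only as the drug leaves the cells, which can take hours, and the mRNA already present keeps making protein until it decays. The fits would return the protein half-lives only if synthesis ceased within a few minutes, which is very unlikely here.

To size this up, take a generous case in which transcription stops instantly and both mRNAs have a half-life of 60 min. After 24 h of induction, the proteins start near steady state, with synthesis balancing degradation, so both curves begin flat. At 45 min, roughly 84% of MYB and 90% of MYB-NFIB would remain, compared with 35% and 59% after a true synthesis block. Exponential fits would give roughly 3 h and 5 h. With a 3 h mRNA half-life, both bands would stay above 90%, and retained doxycycline would flatten them further.

Sharing a vector does not cancel this, because continued synthesis shrinks a gap of about 24 percentage points to about 7 or fewer, within ordinary immunoblot scatter. The two transcripts could also differ in stability. Uninduced wells, linear densitometry and three runs cannot correct for either effect.

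The fits will therefore return half-lives of hours, or no measurable decay, with wide and probably overlapping confidence intervals. Their separation will be unreliable, and even the order could flip between runs.

The figure should use a cycloheximide chase instead. Induce as planned, add about 50–100 μg/mL cycloheximide at time zero, and lyse at 0, 15, 30, 60, 90, 120 and 180 min so that the slower protein passes through about three half-lives. Keep the total-protein normalisation and include a vehicle series. If the supposed values are right, that design should return about 30 and 60 min, a twofold difference.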